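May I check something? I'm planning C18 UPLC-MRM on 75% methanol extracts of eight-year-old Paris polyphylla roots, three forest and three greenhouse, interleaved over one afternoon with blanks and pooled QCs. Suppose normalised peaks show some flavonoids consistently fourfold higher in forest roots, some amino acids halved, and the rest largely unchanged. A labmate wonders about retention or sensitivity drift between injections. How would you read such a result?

My first reading is that the forest roots contain more of those flavonoids and less of those amino acids. For drift to produce that, it would have to track sample origin, yet interleaving spreads it across both groups. Over one afternoon I'd expect sensitivity to move by roughly 5–15%, well short of twofold or fourfold, and a general change wouldn't push some compounds up and others down while sparing the rest. Retention shifts large enough to clip peaks would also show in your pooled QCs. So drift doesn't explain it. I'd read these as real differences between the sampled forest and greenhouse roots, with approximate fold changes given three plants each.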